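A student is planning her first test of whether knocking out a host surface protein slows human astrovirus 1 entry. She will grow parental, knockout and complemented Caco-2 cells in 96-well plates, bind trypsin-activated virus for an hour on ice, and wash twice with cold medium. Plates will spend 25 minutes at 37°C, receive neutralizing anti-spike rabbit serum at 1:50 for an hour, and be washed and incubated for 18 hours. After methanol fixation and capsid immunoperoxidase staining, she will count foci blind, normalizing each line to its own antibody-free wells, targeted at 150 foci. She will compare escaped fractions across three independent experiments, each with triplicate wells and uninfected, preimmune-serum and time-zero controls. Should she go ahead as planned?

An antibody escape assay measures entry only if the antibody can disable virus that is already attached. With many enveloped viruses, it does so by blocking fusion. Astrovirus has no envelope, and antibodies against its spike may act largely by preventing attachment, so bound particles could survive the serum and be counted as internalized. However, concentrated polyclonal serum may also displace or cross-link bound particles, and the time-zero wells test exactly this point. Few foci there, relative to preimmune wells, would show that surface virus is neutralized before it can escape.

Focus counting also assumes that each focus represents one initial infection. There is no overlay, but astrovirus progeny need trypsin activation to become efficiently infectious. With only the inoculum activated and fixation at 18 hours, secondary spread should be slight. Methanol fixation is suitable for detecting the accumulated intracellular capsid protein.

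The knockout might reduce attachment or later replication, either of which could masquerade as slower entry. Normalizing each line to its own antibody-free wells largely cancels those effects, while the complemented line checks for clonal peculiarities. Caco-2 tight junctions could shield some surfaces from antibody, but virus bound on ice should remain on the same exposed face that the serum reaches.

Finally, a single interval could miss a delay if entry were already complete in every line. It could equally miss one if hardly any virus had escaped, since a handful of parental foci leaves little room to measure a decrease. What places 25 minutes between those extremes? It sounds reasonable for endocytosis, but she has no escape curve for this virus, these cells and this serum.

General principles cannot supply that curve. What has been found experimentally is that astrovirus 1 escapes polyclonal serum slowly in Caco-2 cells, reaching the halfway point only after about two hours. The explanation is unsettled, and the estimate comes from little evidence and may differ for her serum. Even so, 25 minutes is likely to be severalfold too short, leaving all three lines near background.

She should calibrate before comparing them, adding serum to parental cells after 0, 30, 60, 120, 180 and 240 minutes of warming. Her three experiments should then use the interval that leaves about 75 of the 150 foci, which she can expect to be roughly two hours.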